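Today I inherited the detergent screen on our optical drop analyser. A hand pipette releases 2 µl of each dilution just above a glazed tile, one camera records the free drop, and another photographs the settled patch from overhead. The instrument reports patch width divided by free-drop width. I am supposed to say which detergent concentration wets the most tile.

I don't trust that divisor. Pipetted detergent may carry bubbles, especially when concentrated, and a swollen drop lowers the ratio even if its patch grows. Replicates won't average that away. Since the liquid volumes match, I will rank by overhead area A at one fixed time after settling. If a ratio is wanted, I will divide √(4A/π) by the diameter calculated from volume, (6V/π)^(1/3), which is 1.56 mm here. The bubble evidence is limited and comes from work on leaves, so I will inspect our free-drop images too.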